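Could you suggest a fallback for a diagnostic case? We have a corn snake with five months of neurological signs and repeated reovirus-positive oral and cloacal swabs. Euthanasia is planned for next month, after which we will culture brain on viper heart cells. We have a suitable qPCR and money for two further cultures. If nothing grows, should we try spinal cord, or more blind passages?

Both fallbacks follow the symptoms, as does your first attempt. Months into a disease, the place that works worst may hold little viable agent, because damage can remain after local infection has waned. Further effort there would then only repeat the negative, and you might dismiss a real infection.

This is a recognised difficulty with persistent sunshinevirus in carpet pythons. Brain shows the lesions, possibly in part through immune injury, but isolates come from swabs, liver and kidney. Yours is a different virus and host, so I can only suspect the same. Still, your positive swabs offer a lead that you can pursue only while the snake lives.

Start weekly oral-cloacal swabs in buffered saline now, and freeze portions. Freeze liver and kidney at necropsy as well. Spend one spare culture on the swab with the strongest qPCR signal, clarified and filtered at 0.45 µm, with antibacterials and antifungals in the medium. Spend the other on the pooled organs. Confirmed growth from either would show that the snake carried infectious reovirus, though not that the virus had reached the brain or caused the signs.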